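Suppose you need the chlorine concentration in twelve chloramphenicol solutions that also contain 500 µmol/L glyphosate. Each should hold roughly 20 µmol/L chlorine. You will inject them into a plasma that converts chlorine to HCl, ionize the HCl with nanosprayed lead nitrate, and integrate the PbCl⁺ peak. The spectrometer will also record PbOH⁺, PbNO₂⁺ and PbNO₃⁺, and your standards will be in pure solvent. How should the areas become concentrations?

Start from what makes up a peak. In the linear range, its area is

A = k × s × (C + B),

where k is the clean calibration slope, s is the fraction of chlorine response surviving in the matrix, C is sample chlorine and B is chlorine contributed by reagents. Finding C requires s.

Since lead reagent ions ionize the HCl, it is tempting to equate s with the fraction of them remaining. At this glyphosate level, however, they lose nearly a third at the apex, while the PbCl⁺ area loses only about a tenth. Dividing roughly 0.9 by 0.7 reports about 30% more chlorine than was added.

Obtain s from chlorine instead.

1. Spray 1 mmol/L lead nitrate, with plasma oxygen at 90 mL/min.
2. Inject solvent with and without an added concentration D of 20 µmol/L chlorine. The area difference is k × D.
3. Inject the matrix with and without the same addition. Both C and B cancel on subtraction, leaving k × s × D. Chlorine already present therefore cannot hide suppression.
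4. Divide the matrix difference by the solvent difference to get s.
5. If s is within your tolerance of one, calibrate normally. Otherwise dilute, use standard addition, or calibrate in matching matrix, where the slope is k × s. Subtract the reagent blank in every case.

Is this sure to give better concentrations? No. It costs extra injections and has not been shown to be more accurate than reagent ion scaling. Its merit is that it is workable whatever causes the mismatch. PbH₂PO₄⁺ might still ionize HCl, or the gap might be an artifact of chlorine impurity in the glyphosate and of comparing an apex with an area. The derivation depends on neither explanation, so run the four injections and let s decide the correction.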